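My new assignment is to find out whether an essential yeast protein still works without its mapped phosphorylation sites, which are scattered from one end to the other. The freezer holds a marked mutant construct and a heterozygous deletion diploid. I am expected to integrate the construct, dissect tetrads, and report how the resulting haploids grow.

What would a healthy colony actually tell me? It tells me little until I know which allele it contains. Since the deleted chromosome has no coding sequence, I am tempted to assume that the mutations must arrive as a block. But the second chromosome has a normal copy, which could overwrite some of them while the marker swap and PCR look perfect. That would push my answer toward "no defect."

I have no reliable rate for this, so I will take haploids from several separate transformants, amplify the gene from their genomes, and read it from end to end. Each strain gets named for the changes I find, and missing changes count as untested. If marked spores die, I will read the integrated copy in their parent.

Should the same sites keep coming back as wild type, I will avoid integration by supplying the allele, under its native promoter, on a centromeric plasmid. I will then recover plasmid-bearing deletion spores, confirm their sequence, and measure growth against an equivalent wild-type plasmid strain.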